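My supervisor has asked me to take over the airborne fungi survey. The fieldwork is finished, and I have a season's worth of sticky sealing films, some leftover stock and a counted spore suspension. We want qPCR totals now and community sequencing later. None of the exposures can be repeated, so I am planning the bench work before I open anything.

My instinct is to free the spores with acetone or ethanol, evaporate the liquid and extract what remains. Yet that can cost the whole qPCR signal. The reason is unsettled: spores might stay stuck, residue might go missing, or dissolved glue might spoil purification. Beating the film directly should recover about what I would get from pipetting the same spores into the tube.

I need an adhesive that holds together, though. Microseal 'B' does, whereas carbon tape sheds clumps, so I will inspect ours after beating.

For each extraction, I will curl a 3 × 1 cm strip until its edges just meet and drop it into a PowerSoil Pro tube with 800 µL of lysis buffer. It gets two rounds at 4.5 m/s, each comprising three 45-second bursts separated by 15 seconds and followed by ice. Then I finish the kit, eluting in about 36 µL.

The supporting evidence is limited, so I will first dry tenfold spore dilutions onto leftover film overnight and extract them beside matching film-free aliquots and blanks. Film copies divided by film-free copies should be near one.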